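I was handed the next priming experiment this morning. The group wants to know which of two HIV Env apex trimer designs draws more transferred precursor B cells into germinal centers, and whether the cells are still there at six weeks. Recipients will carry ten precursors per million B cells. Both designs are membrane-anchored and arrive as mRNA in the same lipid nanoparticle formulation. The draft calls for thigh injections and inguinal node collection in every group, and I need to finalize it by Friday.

My first thought is whether the thigh could make a good immunogen look dead. That can happen with soluble apex trimer mixed into Sigma adjuvant, which may barely prime rare precursors intramuscularly yet work intraperitoneally. With such an arm, I would inject the peritoneum, read the spleen, and treat muscle as an extra control.

Here, though, both designs are mRNA-LNP. Nobody is injecting adjuvanted protein, and intramuscular mRNA is an effective way to recruit these cells. Using one route also means I compare the same tissue throughout. The draft is right, and I will fill it in as written.

1. I will transfer the congenically marked precursors and measure their frequency in the spleens of spare recipients.
2. I will randomize mice between the designs, spreading each group across cages and allowing enough animals for two harvests.
3. Twenty-four hours after transfer, each mouse will get 10 μg of its mRNA-LNP in 100 μL total, divided between the thighs within our approved volumes.
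4. I will collect inguinal nodes on day 13 for recruitment and on day 42 for persistence, processing both groups together.
5. I will gate germinal center B cells and calculate, for each mouse, 100 times the donor count divided by the total count in that gate.
6. I will confirm specificity by checking that the donor cells bind the antigen probe and fail to bind its epitope knockout.
7. I will plot individual mice and compare the designs at each time point.

Because dose, carrier, anchoring, route, and sampled tissue are shared, I can attribute a reproducible difference to the constructs. I will book the mice and send the schedule around.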